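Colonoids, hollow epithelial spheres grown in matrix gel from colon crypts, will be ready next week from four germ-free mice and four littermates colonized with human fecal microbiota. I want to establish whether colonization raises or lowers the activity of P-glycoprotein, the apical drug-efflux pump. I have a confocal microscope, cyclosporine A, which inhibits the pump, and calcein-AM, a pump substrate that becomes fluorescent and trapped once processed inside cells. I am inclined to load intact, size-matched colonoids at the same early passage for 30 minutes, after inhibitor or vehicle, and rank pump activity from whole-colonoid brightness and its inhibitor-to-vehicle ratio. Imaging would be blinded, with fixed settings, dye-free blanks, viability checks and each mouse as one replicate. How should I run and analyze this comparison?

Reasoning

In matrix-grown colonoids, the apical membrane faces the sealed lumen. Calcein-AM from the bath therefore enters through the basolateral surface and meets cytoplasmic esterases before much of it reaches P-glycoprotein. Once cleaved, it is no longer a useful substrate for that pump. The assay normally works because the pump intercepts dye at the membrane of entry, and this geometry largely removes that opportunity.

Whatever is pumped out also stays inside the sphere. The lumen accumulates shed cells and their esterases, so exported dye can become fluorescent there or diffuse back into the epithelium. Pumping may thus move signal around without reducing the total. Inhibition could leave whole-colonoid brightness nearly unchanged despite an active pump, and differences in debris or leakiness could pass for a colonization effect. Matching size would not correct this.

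Dependence on cleavage creates a second difficulty, even with proper access. Does the inhibitor ratio remove it? Suppose cleavage, pumping and passive escape have equal rates. A third of the entering dye is trapped, rising to half with inhibitor, for a ratio of 1.5. Tripling cleavage alone gives three fifths and three quarters, for a ratio of 1.25. An unchanged pump now appears weaker.

That shows the assay is vulnerable, but whether colonization actually alters these enzymes is a matter of observation, beyond the reach of this argument. It can markedly increase intestinal carboxylesterase expression while also increasing P-glycoprotein. Evidence that this changes colonoid brightness is sparse, yet equal processing cannot be assumed.

Use a substrate that needs no processing, such as rhodamine 123, and measure its movement both ways across colonoid-derived monolayers on permeable supports. Compare the cyclosporine-sensitive efflux ratio between groups, keeping each mouse as one replicate. Confirm that the monolayers are tight, and keep passages early because microbial effects may fade. Confidence in this readout is good, though it captures only changes that survive culture.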